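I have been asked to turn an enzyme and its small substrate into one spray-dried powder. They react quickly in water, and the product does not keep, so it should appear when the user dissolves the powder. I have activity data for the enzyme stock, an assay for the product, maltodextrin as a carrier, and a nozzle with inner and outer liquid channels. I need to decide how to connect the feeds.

My instinct is to shelter the enzyme centrally, but reaction during drying may cost more than enzyme damage. The core dries last, and a small substrate can probably diffuse there and be consumed. I will therefore start with substrate inside and enzyme outside, where the droplet solidifies first. For alliinase, the reverse sacrifices upward of a fifth of the yield. Support comes from only that enzyme, and mine might suffer at the surface, so I will dry both arrangements at equal flows and compare product after rehydration.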